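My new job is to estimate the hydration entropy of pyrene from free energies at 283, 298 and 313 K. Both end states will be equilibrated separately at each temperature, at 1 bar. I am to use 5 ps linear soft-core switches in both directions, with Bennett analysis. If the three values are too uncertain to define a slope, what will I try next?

Starting at the wrong water density isn't a concern, since each temperature gets its own equilibration. I am, though, asking for a wholesale change of local structure within moments. When the response trails the drive, work is spent irreversibly in catching up.

Water will be caught inside the materialising pyrene, inflating insertion work. Cold water moves more slowly, so the error may vary with temperature, and I could mistake that for entropy.

My next move would be feedback against the delay: enveloping distribution sampling with negative s, soft cores retained. It pulls ΔU = U_B − U_A toward a moving target, opening the cavity earlier. At each temperature I'll measure the end-state means μ and standard deviations σ of ΔU. The target will be E(λ) = (1−λ)μ_A + λμ_B, with s starting at −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Pilots should show less dissipation than linear coupling. I'll include the changing offset in the work, and add each temperature's own E(1) to its A-to-B estimate before fitting the slope.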